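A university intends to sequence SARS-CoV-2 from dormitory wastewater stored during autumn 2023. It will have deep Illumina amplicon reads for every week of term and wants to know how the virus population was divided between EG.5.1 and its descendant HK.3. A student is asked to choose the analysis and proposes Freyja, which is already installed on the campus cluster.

Use WEPP to fit individual haplotypes, and total them by lineage afterward.

**1. Why won't Freyja do, given such deep reads?**

Its single root barcode per lineage misdivides abundance between neighbors even with ample coverage. It can report HK.3 alone while EG.5.1 is plentiful, and it adds false minor lineages. Expect around five times WEPP's error. The likeliest reason for the faulty split is that real genomes differ from their lineage's root and have some mutations in common with a neighbor.

**2. What does WEPP do with the reads?**

After masking poor bases and very rare alleles, it places reads on a mutation-annotated tree and selects candidate haplotypes. It fits their proportions to the allele frequencies by minimizing depth-weighted absolute error. By default, it then merges haplotypes below 0.5% into their nearest candidates, adds neighbors and refits, for up to ten rounds.

**3. Would a tree from spring 2023 be adequate?**

No, because lineages absent from the tree go unreported. The student should obtain a complete, lineage-labeled tree spanning the autumn term and run WEPP on that.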